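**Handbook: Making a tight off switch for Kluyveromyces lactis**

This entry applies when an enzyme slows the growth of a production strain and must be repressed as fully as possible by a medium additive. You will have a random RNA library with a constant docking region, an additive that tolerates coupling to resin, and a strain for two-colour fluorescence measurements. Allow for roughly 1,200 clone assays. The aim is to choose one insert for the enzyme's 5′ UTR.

A quick Capture-SELEX campaign can present its commonest switch as the best available. Yet it removes RNAs that tuck the docking region into their own structure, and these may regulate more strongly.

1. **Divide the library between capture and column selection.** The column can retain RNAs that cannot dock. Never merge the arms.
2. **Perform about seven capture rounds.** Elute for five minutes with roughly 100 µM additive. Finish after two rounds of clearly rising elution, because one sequence can soon take over.
3. **Perform about ten column rounds.** Preclear on blank resin, bind to coupled resin, wash with twelve column volumes and elute with roughly 500 µM additive. Wash harder once enrichment appears, and counter-select if nonspecific retention climbs. Freeze every round, since lowering the eluting concentration can cost you good switches.
4. **Clone several pools into the reporter.** Use roughly capture rounds five and seven and column rounds six, eight and ten, guided by enrichment. Presort without additive to remove inserts that always block expression.
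5. **Assay about 100 single clones per pool.** Normalise to the constitutive fluorophore to correct for general expression differences, then divide the untreated value by the treated value.
6. **When capture hits recur, give all remaining assays to late column pools, even apparently inactive ones.** This step matters most, because resin does not reward switching and an excellent switch may be rare. Allow 3/f clones for a 95% chance at frequency f. Neither low medians nor low read counts justify rejection.
7. **Retransform outliers to exclude host effects.** Check dose response and specificity. Evidence for column winners is limited, so test their hybridisation to the capture oligonucleotide to learn whether capture would have missed them.
8. **Vary each winner's closing stem in length and stability.** Regulation can improve without tighter binding.

Use capture alone if moderate control suffices, assays are scarce, or coupling masks the additive's binding groups.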